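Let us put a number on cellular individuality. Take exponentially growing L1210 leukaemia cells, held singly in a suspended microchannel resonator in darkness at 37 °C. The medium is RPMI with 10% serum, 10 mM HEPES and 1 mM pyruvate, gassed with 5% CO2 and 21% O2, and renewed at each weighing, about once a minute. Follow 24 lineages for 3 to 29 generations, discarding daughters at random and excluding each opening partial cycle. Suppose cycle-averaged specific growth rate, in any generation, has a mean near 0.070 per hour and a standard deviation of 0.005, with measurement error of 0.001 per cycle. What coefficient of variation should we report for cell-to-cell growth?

We should report about 7%. Dividing 0.005 by 0.070 gives 7.1%, and measurement error barely alters this. Because independent variances add, the biological standard deviation is √(0.005² − 0.001²), or 0.0049 per hour, giving 7.0%.

Could days of isolation and repeated passage through the channel be creating some of that spread? If the device progressively altered growth, we would see the mean drift or the spread widen in later generations. Here both are the same in any generation, the medium is constantly renewed, and the doubling time of about ten hours is that of healthy L1210 cells. We can therefore take 7% as the cell-to-cell variation in cycle-averaged growth under these conditions.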